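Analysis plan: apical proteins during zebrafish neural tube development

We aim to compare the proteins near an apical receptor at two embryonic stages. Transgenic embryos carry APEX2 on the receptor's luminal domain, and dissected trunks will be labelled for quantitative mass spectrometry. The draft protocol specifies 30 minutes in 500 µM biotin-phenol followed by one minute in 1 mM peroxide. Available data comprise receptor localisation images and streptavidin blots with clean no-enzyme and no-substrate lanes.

The conventional analysis calls any protein enriched over negative controls a neighbour, but distant labelling produces enrichment too. Under the draft conditions, matrix around the neural tube could take up more biotin than the luminal surface. Changes in that matrix could then pass for changes around the receptor.

We will therefore set the labelling conditions by imaging, separately for each stage.

1. Trunks will receive 500, 50, 40, 20 or 10 µM substrate, with other settings constant.
2. Receptor and biotin will be co-stained, and their peak separation measured from lumen to surrounding matrix.
3. Each cell will be assigned R = (apical intensity − background) / (matrix intensity − background).
4. Proteomics will proceed only with conditions giving coincident peaks, high R and reproducible signal. If distant label persists, we will test a 15-second reaction.

Any change of dissection or bait compartment will trigger recalibration. The concern is extrapolated from HRP in fly tissue on the basis of shared radical chemistry, so our 500 µM images will establish whether it applies here.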